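A gene's output changes when nearby noncoding DNA is deleted, and a hurried reader concludes that the DNA normally regulates it. However, deletion can also take away the signals that end transcription. RNAs found only in the mutant then run into the gene, and possibly cause the change themselves.

Malaria screens offer a second case. Parasites lacking the gene map2 are used because their males are sterile, and they are assumed to be normal after fertilisation. Yet their identifying DNA barcode becomes scarcer and more erratic in mosquitoes, possibly because later development suffers too. Both alterations may reach beyond the function for which they were chosen.

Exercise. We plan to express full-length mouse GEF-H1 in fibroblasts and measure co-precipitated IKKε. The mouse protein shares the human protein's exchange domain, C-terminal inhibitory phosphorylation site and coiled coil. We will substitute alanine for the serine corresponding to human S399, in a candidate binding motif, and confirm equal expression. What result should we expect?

Solution. The substitution matches the two deletions, and removing a contact is its intended effect. The counterpart of the stop signals, or of later development, is normal regulation, which nobody has planned to measure. Any binding lost by that route would be wrongly taken to show that the serine is essential.

The comparisons cannot tell us how regulation will change. That comes from knowing the human protein, where S399A removes detectable IKKε binding indirectly, by increasing phosphorylation at the inhibitory residue S886. Reduced binding is thus a reasonable expectation in mouse, though it needs testing.

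Confirm the inhibitory site's number in your isoform. Run four constructs together: wild type, the motif mutant, the inhibitory-site alanine mutant and the double. Blot for bait, IKKε and inhibitory phosphorylation, expressing the last two relative to bait. Judge the double against the inhibitory-site mutant, since lifting inhibition may itself increase binding. If mouse behaves like human, the motif mutant should show more phosphorylation and less IKKε, and the double should bind again.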